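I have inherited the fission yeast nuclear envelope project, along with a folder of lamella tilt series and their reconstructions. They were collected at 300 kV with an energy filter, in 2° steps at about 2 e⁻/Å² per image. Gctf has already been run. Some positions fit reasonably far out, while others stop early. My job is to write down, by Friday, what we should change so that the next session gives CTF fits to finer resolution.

In untilted lamella images, how far the CTF fit extends tracks local thickness and hardly responds to dose between about 1 and 9 e⁻/Å². What dose raises is the confidence score. If I lengthened the exposures, I could easily come back with better scores and the same resolution limit. That makes physical sense to me: the top and bottom of a thick slab sit at different defocus values, so their outer Thon rings probably wash out however many electrons I collect.

So I need thickness measurements before anything else. From each series I will pull the image at zero tilt relative to the lamella plane, allowing for the milling angle. Its score and fitted resolution go in separate columns. Then I will measure local thickness in the matching tomogram, plot fitted resolution against it, and read off the thickness at which the fits reach what we need.

That value becomes my milling request and my rule for picking positions. Until I have it, I can pencil in 180 nm as a ceiling for averaging, remembering that it is not an established CTF threshold.

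The link with thickness is only a correlation, and at our dose I expect plenty of scatter, so I will promise no more than my plot supports. On the new lamellae I must check both that they really are thinner and that their fits go further. Any dose comparison has to use equally thick areas. I also cannot assume that dose is irrelevant at high tilt.

The increment is a separate decision about alignment and averaging. Over ±60°, n = 120/increment + 1, so 3° gives 41 images at about 3 e⁻/Å² from our present total. I will propose that default because it suits per-particle tilt refinement. For the fits, Friday's recommendation is thinner milling.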